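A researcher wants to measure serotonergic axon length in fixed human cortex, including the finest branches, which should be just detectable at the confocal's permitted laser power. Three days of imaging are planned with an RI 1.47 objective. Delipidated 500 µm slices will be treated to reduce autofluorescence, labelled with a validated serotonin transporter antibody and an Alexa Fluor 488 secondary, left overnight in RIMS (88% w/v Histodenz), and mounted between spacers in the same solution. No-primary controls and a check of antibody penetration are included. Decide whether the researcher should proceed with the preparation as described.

The finest branches are expected to be only just detectable, and laser power cannot be raised. Even a modest loss of signal would therefore remove them from the tracing, giving an underestimate of length while the thicker axons still looked convincing.

Where could that loss arise? RIMS at this concentration has an index near 1.46 to 1.47, so mismatch with the objective is unlikely to matter. Overnight equilibration is reasonable for delipidated 500 µm slices. The antibody is validated, its penetration is being checked, and autofluorescence is addressed by both treatment and no-primary controls.

Does an optically suitable medium also preserve the dye's brightness? That is less certain. Histodenz is iohexol, which carries three iodine atoms per molecule, and here it is roughly one molar. Concentrated iodinated compounds can quench fluorescence, and Alexa Fluor 488 on an antibody is exposed to the solution, unlike the sheltered chromophore of a fluorescent protein. The label will sit in this medium overnight and then for three more days. Dimming is a risk rather than a certainty, but a loss that would be harmless for a bright stain could be decisive here. Any progressive loss would also make later slices appear less innervated.

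Would the controls reveal it? The no-primary slices contain no specific signal to lose, and the penetration check could pass on bright, thick fibres alone. Neither distinguishes a missing branch from one that has dropped below detection. Longer averaging might recover some signal, but costs time and bleaching across a thick stack.

The researcher should test the dye in this medium before committing the main slices. Image fine branches near the surface of one spare labelled piece in buffer, then after overnight RIMS and again three days later, using matched settings and a minimally imaged neighbouring field to distinguish bleaching. If the branches remain traceable, proceed as described. If they disappear, switch to an iodine-free medium of the same index, such as buffered concentrated glycerol, provided it retains them in the same comparison.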